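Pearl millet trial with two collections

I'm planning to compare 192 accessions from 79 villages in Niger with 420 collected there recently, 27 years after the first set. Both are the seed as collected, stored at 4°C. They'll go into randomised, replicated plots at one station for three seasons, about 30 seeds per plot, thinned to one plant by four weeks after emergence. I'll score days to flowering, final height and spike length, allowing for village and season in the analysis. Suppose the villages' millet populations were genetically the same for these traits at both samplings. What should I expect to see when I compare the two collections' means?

With no genetic change, a systematic difference would have to come mainly from the seed itself. The older lots have spent 27 more years in storage and ripened in different weather, so they might emerge more slowly or produce weaker seedlings. Randomisation cannot remove this, and reusing the same lots would repeat it each season.

However, dry millet seed keeps well at 4°C, and its tiny reserves support only early growth. Sowing 30 seeds and retaining one buffers poor germination, while flowering, final height and spike length develop over two months or more, largely under genotype and field conditions. Mimicking a substantial shift would require a lasting handicap across many accessions. A rough expectation is a flowering delay of a day or less, with little effect on adult size.

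Storage could also kill some genotypes preferentially, but this would require both heavy mortality and a link between seed longevity and these traits. Nothing given suggests either, and emergence counts would reveal heavy losses.

The two collections should therefore have approximately equal means for all three traits, within sampling error, once village and season are allowed for. A consistent gap of several days in flowering, or a substantial size difference, would not be expected from seed history alone.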